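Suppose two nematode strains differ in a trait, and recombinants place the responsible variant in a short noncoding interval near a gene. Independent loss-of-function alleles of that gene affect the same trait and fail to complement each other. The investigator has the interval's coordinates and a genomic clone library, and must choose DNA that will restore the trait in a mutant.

Mapping signals arise when sequence differences segregate with a trait. Elements identical in both parents therefore give no signal, however essential. Rescue requires those elements too, so the interval cannot set either boundary of the transgene.

It follows that both flanks should start long, roughly 25–40 kb each. That exceeds one fosmid, so co-inject overlapping fosmids, which can recombine in arrays, at about 10 ng/µL each. Compare them with single-clone and marker-only lines. Because these distances derive from just one locus, trim each end after rescue to find your own boundaries.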